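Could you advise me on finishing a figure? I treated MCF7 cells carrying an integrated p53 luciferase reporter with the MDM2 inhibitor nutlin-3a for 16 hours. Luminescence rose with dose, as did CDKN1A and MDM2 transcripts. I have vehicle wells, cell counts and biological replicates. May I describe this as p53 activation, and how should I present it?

Yes, you may. Such agreement can mislead when a compound intercalates and destabilizes nucleosomes, which can raise both readouts without p53. Reports of that effect are mixed, so check any intercalator you add later using matched knockout cells and an etoposide control. Nutlin-3a, however, acts by blocking MDM2 from binding p53 and is not an intercalator, so the usual interpretation holds.

Divide luminescence by cell count, normalize transcripts to stable reference genes, and plot both relative to vehicle against dose, showing your replicates. Then report p53 activation.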